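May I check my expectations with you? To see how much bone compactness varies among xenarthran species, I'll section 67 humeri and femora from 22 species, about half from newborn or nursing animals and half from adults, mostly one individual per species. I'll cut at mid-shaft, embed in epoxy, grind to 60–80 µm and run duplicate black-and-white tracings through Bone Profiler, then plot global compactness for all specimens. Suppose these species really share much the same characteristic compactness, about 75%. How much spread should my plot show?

At first sight, a shared value of 75% should give a tight cluster, with a few percentage points of individual variation and a little tracing error. Your duplicates will estimate the latter.

But half your specimens are newborn or nursing, and compactness changes as a bone grows. Very young cortex is often porous, rapidly deposited tissue whose vascular spaces have yet to fill in, while the marrow cavity is still being shaped by resorption. Porosity lowers compactness and a small cavity raises it, so infants can sit well away from their adult value. With mostly one animal per species, those age differences will look like species differences, and duplicate tracings will simply reproduce them.

I would label points by age, separate humeri from femora, and compare species using adults only. The tight cluster is a fair expectation for those adults. For the full plot, expect a broad spread, plausibly tens of percentage points as a rough estimate, even if every species matures to the same 75%.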